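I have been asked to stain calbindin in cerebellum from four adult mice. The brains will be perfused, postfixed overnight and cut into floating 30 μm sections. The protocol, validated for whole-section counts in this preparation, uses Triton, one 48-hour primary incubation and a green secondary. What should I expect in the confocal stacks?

The antibody has to soak into a solid, and anything a reagent cannot reach gets underestimated. Antibiotics can seem inactive against bacteria in implanted tubing, probably because tissue plugs the way in. The histological counterpart is human brain fixed for years, where one incubation may label just the surfaces and further rounds of fresh primary often help.

That trouble needs tissue that the antibody cannot fill in the time allowed, typically material less permeable than the protocol was developed for. Mine will be thin, fixed only overnight, and exactly the preparation for which full-depth counting is established.

I expect bright Purkinje cell bodies and dendrites throughout each stack. I will run the single incubation as written, wash, add secondary and image.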